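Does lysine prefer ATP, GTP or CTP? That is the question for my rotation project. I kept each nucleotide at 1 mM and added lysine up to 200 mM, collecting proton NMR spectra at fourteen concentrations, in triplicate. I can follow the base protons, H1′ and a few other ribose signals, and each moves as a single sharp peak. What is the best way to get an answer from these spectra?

The usual approach is to fit one base proton per nucleotide, but your winner may then depend on which you picked. Protons on one nucleotide can give quite different Kd values, and these bases lack equivalent probes. Averaging doesn't solve it, because wild values from small or nearly linear shifts count as much as good ones.

Your peaks suggest fast exchange, which this analysis requires. Start by tracking every resolved, nonexchanging proton and noting the parts you can't see. Fit each to δ = δ₀ + Δδmax·L/(Kd + L), with L the lysine concentration. Should Kd approach your nucleotide concentration P, swap the fraction for [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

See which curves bend toward a plateau, since a straight one gives just Δδmax/Kd and can't be ranked. Test stability by refitting a few hundred times with new starting guesses and one random point removed. That scatter is too optimistic for error bars, so use your replicates or a bootstrap for those.

Now comes the main decision. If a nucleotide's protons agree, apart from small or almost straight responses, fit them simultaneously with one Kd and individual δ₀ and Δδmax values. Rank that Kd and show the separate estimates beside it. If big, saturating curves disagree, give each its own apparent Kd. Look for systematic residuals in the combined fit, or log Kd differences whose intervals exclude zero.

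Before believing an outlier or an early plateau, check reference drift, pH and metal binding, particularly near the phosphates. Disagreement doesn't prove different ring contacts, because competing 1:1 geometries should all yield the same Kd.

Next, rank about 10,000 draws from your bootstrap distributions and tally the placings. Redo the ranking with each proton withheld. Claim a preference only if it always holds. Otherwise, call it probe-dependent and say which proton matters.

Pooling hasn't been validated for amino acids binding nucleotides, and the evidence there is thin, so back up any important conclusion with another technique.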